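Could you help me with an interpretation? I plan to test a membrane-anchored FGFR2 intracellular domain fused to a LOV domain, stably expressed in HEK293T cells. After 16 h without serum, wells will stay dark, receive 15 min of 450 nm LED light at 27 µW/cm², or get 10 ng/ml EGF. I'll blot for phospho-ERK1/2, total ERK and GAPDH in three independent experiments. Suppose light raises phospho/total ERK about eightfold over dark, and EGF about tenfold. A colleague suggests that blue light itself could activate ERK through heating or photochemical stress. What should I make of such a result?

Let's start with what the blot responds to, which is the balance between MEK phosphorylating ERK and phosphatases reversing it. It cannot tell us where the input came from. Our intended route is that light dimerizes the LOV domains, the FGFR2 kinases phosphorylate each other, and Ras, Raf and MEK follow. So we ask what illuminated cells would show if that construct did nothing.

We can size up heating directly. Over 900 seconds, 27 µW/cm² delivers about 24 mJ/cm². Even if a 2 mm layer of medium absorbed all of it and lost no heat, it would warm by roughly 0.03°C, whereas a heat stress response needs several degrees. Warm LED electronics could contribute more, but an array running this gently is unlikely to do so, and a thermometer in a spare well would tell us.

Photochemistry is a fairer concern, because riboflavin in the medium absorbs at 450 nm and can generate peroxide, which inhibits tyrosine phosphatases. However, appreciable blue-light stress generally takes doses on the order of joules per square centimetre, roughly a hundred times ours. Our exposure would need to be extraordinarily effective to approach the response to EGF. A LOV domain can respond to such dim light because it holds its activated state, allowing active receptors to accumulate. Without a working construct, we would therefore expect the light and dark lanes to look much alike, with EGF still giving a strong band.

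We should read the eightfold rise as light-driven activation of the FGFR2 fusion, producing an ERK response comparable to that of EGF at this time point. Neither heating nor photochemical stress is a plausible explanation at this dose. Illuminating parental or kinase-dead cells alongside would document that for your colleague, and we should expect them to stay near baseline.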